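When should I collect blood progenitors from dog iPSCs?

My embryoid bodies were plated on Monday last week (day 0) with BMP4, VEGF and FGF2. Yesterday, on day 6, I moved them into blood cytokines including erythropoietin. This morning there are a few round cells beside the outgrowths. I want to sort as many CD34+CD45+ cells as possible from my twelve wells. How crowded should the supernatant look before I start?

Best answer: Sort today. In these cultures, double-positive cells peak around days 6–7, just as round cells appear, and can vanish by day 9. The supernatant keeps filling after that, but increasingly with erythroid cells, so waiting for a crowd loses the apparently primitive progenitors you want. Collect floating and gently dissociated attached cells, and save a couple of wells for tomorrow. The timing comes from apparently just one line, so stain daily on days 5–9 in your next run. For more cells, plate more wells.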